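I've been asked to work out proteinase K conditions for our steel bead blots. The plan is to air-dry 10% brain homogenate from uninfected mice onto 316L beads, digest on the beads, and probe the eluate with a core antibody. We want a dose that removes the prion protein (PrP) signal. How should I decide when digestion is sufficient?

My instinct is to call any full-length band incomplete digestion, which means dismissing a signal by appearance alone. Such rules lose real cases that look wrong. Enrichment rules can discard true algal oil droplet proteins, possibly because shed protein enters the controls.

On steel, disease-associated PrP can survive digestion without its usual downshift, so infected beads must be judged by persistence against cleared uninfected ones. But to lose a true positive, I need one to be present. These mice are uninfected, so any surviving PrP is normal protein that has escaped digestion.

An ordinary titration will do. I'll start at 25 µg/mL for 30 minutes at 37°C, with shaking, beside an undigested lane with strong signal. I'll treat leftover full-length bands as underdigestion and raise the dose until they disappear.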